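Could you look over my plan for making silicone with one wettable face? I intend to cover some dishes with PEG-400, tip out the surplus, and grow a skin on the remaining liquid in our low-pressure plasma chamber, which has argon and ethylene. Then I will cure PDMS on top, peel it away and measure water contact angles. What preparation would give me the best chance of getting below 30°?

Tipping out the surplus is the natural approach, but briefly drained PEG deeper than about 50 μm forms an incomplete skin, and the silicone stays water-repellent. Drain the dishes under vacuum for an hour, tilted with their openings downward. Weigh them against their empty masses, and continue until no more than 3.4 mg/cm² remains, or about 30 μm. Whether this helps through support from the dish floor or removal of gas or water is unsettled, but it works in either case. Then deposit about 200 nm of ethylene plasma polymer between argon treatments, and cast.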